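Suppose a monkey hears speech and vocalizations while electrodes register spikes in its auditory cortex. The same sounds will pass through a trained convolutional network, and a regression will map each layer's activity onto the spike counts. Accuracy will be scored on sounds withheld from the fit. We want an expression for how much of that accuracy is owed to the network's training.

Training carries a network from its initialization, scoring R, to its final state, scoring T. Its contribution is therefore T − R.

Substituting shuffled trained weights, scoring S, gives T − S = (T − R) + (R − S).

For a cochleagram-input ResNet50 predicting squirrel monkey spiking, R exceeds S, especially on vocalizations, so the extra term inflates the answer. Its size in other architectures is unsettled.

Measure R directly by building the same architecture at default initialization, without trained weights, biases or normalization statistics. Hold preprocessing and readout procedure constant, and report T − R beside a strong spectrogram model's score.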